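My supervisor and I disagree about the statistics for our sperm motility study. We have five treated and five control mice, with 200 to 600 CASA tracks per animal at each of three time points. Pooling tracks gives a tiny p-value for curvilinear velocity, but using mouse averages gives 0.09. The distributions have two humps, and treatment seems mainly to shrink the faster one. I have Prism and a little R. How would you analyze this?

Treat the mouse as the experimental unit, giving five per group. Pooling treats correlated tracks as independent, so that tiny p-value isn't valid. Mouse averages are legitimate, but can blur a change confined to the fast population.

Choose one velocity cutoff at the trough between the humps, with treatment labels hidden, and calculate the percentage of fast sperm per mouse and time point. In Prism, run a two-way repeated measures ANOVA on the logit-transformed proportions, with treatment, time and the Geisser-Greenhouse correction. Use Sidak correction for any comparisons at individual times. The median velocity within the fast group will show whether those sperm also slow down.

In R, the alternative is glmmTMB with cbind(fast, slow) ~ treatment * time + (1 | mouse) and family = betabinomial, with time as a factor. This accounts for unequal track counts, though it will probably tell a similar story.

Plot every mouse, report the difference with its confidence interval, and check that nearby cutoffs agree. Because you chose this endpoint after seeing the data, label it exploratory and report the 0.09 too. If it remains borderline, you need a new cohort of mice, as extra tracks will add little.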